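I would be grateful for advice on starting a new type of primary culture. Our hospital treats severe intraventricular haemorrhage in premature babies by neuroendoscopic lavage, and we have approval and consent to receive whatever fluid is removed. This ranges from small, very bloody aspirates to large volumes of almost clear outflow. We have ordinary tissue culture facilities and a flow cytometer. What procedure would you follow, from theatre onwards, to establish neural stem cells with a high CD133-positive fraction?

These fluids come from two stages of the operation. The surgeon first reaches cerebrospinal fluid that has been standing in the ventricles, then flushes them with Ringer's solution. Your most important decision is to grow the undiluted first draw by itself. The washings look attractive because there are litres of them, but expect their cultures to be only about a quarter CD133-positive at passage 3, against roughly 60% for the first draw. Mixing them would probably reduce purity.

1. Before any irrigation, have the surgeon draw fluid into a 50 mL syringe on the outflow channel, using minimal suction. Cap it and label it as the first draw.
2. Process it promptly, keeping any backup lavage in separate vessels throughout.
3. Spin at 370 × g for 10 minutes. You need not remove red cells.
4. Resuspend in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF.
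5. Plate on Matrigel or poly-L-ornithine/laminin. Try several starting densities, since none is established.
6. Replace the medium after 24–48 hours, looking for small aggregates among the erythrocytes.
7. Reseed at 12,000 cells/cm² at each passage, allowing about four days per doubling.
8. At passage 3, measure CD133 and confirm that CD45 is absent. Most cells should express SOX2, nestin and NKX2.1, with little PAX6. Some CD34 does not by itself mean blood contamination.
9. If you need greater purity, sort magnetically for CD133 after expansion, because further passaging changes the proportion little.

This advice rests on limited experience in preterm grade IV haemorrhage and concerns proportion rather than total yield. Do not assume it extends to term babies or fluid without a bleed. Donors vary widely, so check it by growing both fractions from your first infants and comparing them at matched passages.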